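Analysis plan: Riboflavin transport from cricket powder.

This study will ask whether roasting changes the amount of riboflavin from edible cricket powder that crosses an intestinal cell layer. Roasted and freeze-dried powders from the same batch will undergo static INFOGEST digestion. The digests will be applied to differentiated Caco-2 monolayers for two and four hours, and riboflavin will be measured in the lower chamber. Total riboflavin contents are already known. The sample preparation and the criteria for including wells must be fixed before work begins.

Digests will be ultrafiltered at 3 kDa, and inclusion will depend on barrier integrity as well as viability. Although a 10 kDa membrane retains intact digestive enzymes, its filtrate can cause a steep fall in transepithelial electrical resistance (TEER) at 1:10 with no warning from MTT. Leakage could then be mistaken for an effect of roasting.

**Preparation.** A water digest will accompany the powders through every stage. After the intestinal phase, samples will be centrifuged at 4,500 × g for 10 minutes at 4°C. Supernatants will be spun through 3 kDa membranes at 4,000 × g for 60 minutes at 4°C, passed through 0.22 µm filters, and stored at −80°C. Washed monolayers will receive a 1:10 dilution in serum-free, phenol red-free DMEM.

**Recovery and background.** Riboflavin will be assayed before and after ultrafiltration, because any protein-bound fraction may be retained. DMEM contains riboflavin, so its background will be measured. If it masks the signal, a simpler buffer will be used after barrier integrity has been revalidated in it.

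**Qualification.** Published experience is mixed, and these conditions may not suit insects. Each powder will therefore be piloted at both exposure times. TEER will be read immediately before and after exposure, with medium-only controls to account for washing.

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Normalized TEER and viability must each reach 80% of control. Passing at one time will not qualify the other. Failure of the water digest will point to digestive fluid residues, while failure of a powder alone will point to its own components. Either will prompt further dilution. A 1:5 dilution will require its own pilot, since tolerance varies by food.

**Comparison.** Background-corrected transport will be compared at a common passing dilution, with recovery and all excluded wells reported.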